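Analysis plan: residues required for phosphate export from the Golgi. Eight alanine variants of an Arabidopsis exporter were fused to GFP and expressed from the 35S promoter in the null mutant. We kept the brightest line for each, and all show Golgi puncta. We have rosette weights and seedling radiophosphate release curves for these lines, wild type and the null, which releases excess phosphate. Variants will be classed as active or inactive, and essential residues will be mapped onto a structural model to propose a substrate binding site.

Calling every high-release variant inactive could build the binding site from dispensable residues. A working exporter, strongly overexpressed, can raise efflux as much as the null does, probably because a little reaches the plasma membrane. Rescued growth and Golgi puncta do not exclude this.

Mapping will therefore wait for these steps.

1. We will express each variant and the unmutated fusion from the native promoter in the null, keeping at least two lines with transcript levels near wild type.
2. Alongside wild type, the null and the 35S lines, seedlings will be loaded for two hours, washed cold and moved to unlabeled phosphate. Fractional efflux is medium counts / (medium + tissue counts).
3. Only native-level results will decide the classes. Normal efflux means active. Null-like efflux means impaired, provided the unmutated fusion rescues.

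The 35S constructs become a separate gain-of-function experiment, covering sulfate release, faint surface fluorescence, and efflux from wild-type leaves against empty vector. Dimmer 35S lines are no safe substitute, because the expression threshold is unknown.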